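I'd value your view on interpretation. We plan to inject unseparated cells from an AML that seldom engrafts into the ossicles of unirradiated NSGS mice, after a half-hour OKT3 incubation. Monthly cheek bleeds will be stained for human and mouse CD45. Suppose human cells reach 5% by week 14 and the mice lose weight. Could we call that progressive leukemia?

Your readout covers both the population you want and one you assume has gone. Yet cells marked for destruction probably escape more easily when placed in tissue than when released into blood, and survivors can come to supply the whole signal.

Human CD45 would count patient T cells as readily as blasts. With weak AML injected locally, those T cells can outlast OKT3 and cause graft-versus-host disease first, so your apparent success might contain no leukemia. Findings vary between laboratories, which makes staining the way to decide.

Add CD3, CD33, CD34 and CD14. Require at least 1% human cells bearing one of the last three to call engraftment, score T cells separately, and confirm patient mutations in sorted blasts. Unless you physically deplete T cells, also switch to intravenous injection of the unwashed, OKT3-treated cells. They populate ossicles about as well, and you still won't need irradiation.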